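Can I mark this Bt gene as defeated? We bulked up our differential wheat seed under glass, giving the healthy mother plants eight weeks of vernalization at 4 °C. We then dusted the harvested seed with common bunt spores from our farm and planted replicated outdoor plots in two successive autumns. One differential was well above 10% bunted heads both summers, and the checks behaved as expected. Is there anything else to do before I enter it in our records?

Yes, you can mark it as overcome by your farm's inoculum. A failure needs further confirmation when the inoculated plants themselves go through long, constant cold and then grow indoors, because those conditions can push a line that resists bunt in the field past 10%. Your cold treatment involved only the healthy mother plants. The generation you inoculated and scored grew in autumn-sown field plots, which is where the cutoff applies. With sound checks and 100 × bunted heads / total heads clearly above 10 in two seasons, the ordinary verdict stands.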